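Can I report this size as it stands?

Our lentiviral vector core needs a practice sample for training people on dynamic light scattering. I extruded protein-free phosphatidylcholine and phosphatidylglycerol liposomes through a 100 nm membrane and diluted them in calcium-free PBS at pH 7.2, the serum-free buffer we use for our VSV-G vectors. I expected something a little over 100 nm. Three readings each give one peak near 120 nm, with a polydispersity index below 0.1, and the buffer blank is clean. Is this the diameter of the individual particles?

Best answer: Yes, the ordinary reading is the right one here.

There is a reason to hesitate with your core's actual vectors. Purified VSV-G lentivirus can stick to itself in neutral, calcium-free PBS when there is little serum protein per virion. The main peak may then lie near 400-500 nm, although single virions are roughly 100-150 nm. With such a sample, you would raise the serum-to-virus ratio and check whether the clusters disperse.

Your particles, however, are protein-free liposomes. The vector's stickiness appears to come from glycans on its envelope, and your two lipids carry no such glycans. Using the same buffer does not give them the same problem. A narrow, repeatable peak slightly above the pore size is just what extrusion normally produces, so a serum titration would only add background scattering.

Check that the correlation curves decay smoothly to a flat baseline and that the software has the correct temperature and viscosity. Then report the Z-average hydrodynamic diameter and polydispersity index, with the buffer and the spread across your readings.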